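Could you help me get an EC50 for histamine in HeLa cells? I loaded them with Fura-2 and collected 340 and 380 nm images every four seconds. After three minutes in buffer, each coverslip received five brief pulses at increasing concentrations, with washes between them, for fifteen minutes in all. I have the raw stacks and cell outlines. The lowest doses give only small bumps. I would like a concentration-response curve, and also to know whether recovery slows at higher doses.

Your curve depends on accurate peak heights, so deal with ratio drift first. Fura-2's two signals can fade at different rates, moving the ratio even at constant calcium. Because your doses rise with time, subtracting one constant baseline would turn that drift into an apparent effect of dose.

Work through each coverslip separately.

1. Align the stacks, subtract background at each wavelength, and calculate every cell's 340/380 ratio, R(t). Also average the ratio over the cell-covered area for a quieter trace.

2. Fit D(t) = a·exp(−bt) to that average using only the 45 frames before the first pulse. Let b be positive or negative. Exclude the washes and final frames, where calcium may still be raised and fitting would remove real signal.

3. Extend D over all fifteen minutes and calculate Rc(t) = R(t)·D(0)/D(t) for each cell.

4. Average each cell's corrected pre-stimulus values, rejecting those beyond two standard deviations, and subtract this baseline.

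5. For each pulse, measure the peak A at time tp and fit the decline with A·exp[−(t − tp)/τ]. The rate constant is 1/τ and the initial recovery rate is A/τ. Inspect the residuals. An added constant can describe a plateau, but does not replace step 3.

6. Fit A against concentration with a Hill equation for the EC50, and compare τ across doses. Flag pulses that began before the preceding response ended, and remember that repeated dosing can desensitize cells.

Twelve minutes is a long extrapolation, so confirm that corrected baselines are level and that any nonresponding cells stay level throughout. Repeat the analysis across the uncertainty in b to see how far the EC50 and τ move. Distrust long decay times from your smallest bumps.

You can omit correction if the total projected drift is negligible beside those bumps. If the baseline contains spontaneous activity, the correction is unreliable, and I would repeat that recording.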